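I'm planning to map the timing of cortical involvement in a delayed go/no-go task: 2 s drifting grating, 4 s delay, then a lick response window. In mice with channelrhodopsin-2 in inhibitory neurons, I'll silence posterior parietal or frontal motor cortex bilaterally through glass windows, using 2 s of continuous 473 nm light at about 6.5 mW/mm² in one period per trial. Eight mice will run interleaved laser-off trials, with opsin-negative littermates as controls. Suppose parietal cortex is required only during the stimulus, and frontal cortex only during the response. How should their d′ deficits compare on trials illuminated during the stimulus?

I start with what each area is doing while the light is on. Silencing parietal cortex during the grating removes something the decision needs, and later recovery can't restore a stimulus that has gone. Silencing frontal cortex then should cost little, provided it recovers before the response window.

Could frontal suppression or rebound last that long? Activity generally recovers within roughly a second of light offset at moderate intensities, and I have a 4 s delay. The disturbance would have to last several times longer than expected, so I doubt it matters.

I also wonder about spread, since parietal cortex borders visual areas and suppression can extend roughly a millimetre beyond the light. That could enlarge the parietal deficit and limit how precisely I localise it, but it wouldn't reverse the comparison. Visible light or heating would have to impair discrimination substantially to mislead me, which is unlikely at this dose and would show in my opsin-negative littermates.

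On stimulus-illuminated trials, I therefore expect a clear d′ drop with parietal silencing and little or none with frontal silencing, each relative to interleaved laser-off trials. The frontal deficit should appear when I illuminate the response period.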